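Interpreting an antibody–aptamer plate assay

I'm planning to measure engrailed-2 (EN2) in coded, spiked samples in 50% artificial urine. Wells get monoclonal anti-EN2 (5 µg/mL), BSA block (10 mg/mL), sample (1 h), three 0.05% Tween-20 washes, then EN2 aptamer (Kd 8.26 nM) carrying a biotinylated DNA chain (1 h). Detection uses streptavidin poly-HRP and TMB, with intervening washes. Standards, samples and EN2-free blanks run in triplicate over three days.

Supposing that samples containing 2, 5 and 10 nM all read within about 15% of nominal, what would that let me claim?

Let's trace what has to happen to get colour. The antibody captures EN2, we wash away the sample, and the aptamer binds the retained protein and recruits peroxidase. The urine salts and urea are therefore mostly gone before the aptamer arrives. Its 8.26 nM Kd doesn't set a lower limit on measurable EN2, because occupancy depends on the aptamer concentration we add, and the standards experience the same occupancy and wash losses.

Could we be measuring reagent stuck to the plate? The DNA chain or poly-HRP might adhere to antibody or BSA, but the EN2-free blanks measure that directly. To mislead us at 2 nM, unaccounted background would need to equal roughly 0.3 nM or more. A constant background also couldn't produce readings that follow coded samples across a fivefold range, so the supposed result argues strongly against it.

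We might also wonder whether other proteins could remain in the wells and bind the aptamer or its DNA chain. They would have to survive three detergent washes in amounts comparable to captured EN2. That is possible in patient urine, but defined artificial urine supplies no such mixture of proteins. It can't reasonably explain these recoveries, and matters only when we extend the claim to clinical specimens.

We can therefore claim that the assay measures spiked EN2 in 50% artificial urine to within about 15% of nominal at 2, 5 and 10 nM, under these conditions across three days. That is good recovery by ordinary ligand-binding assay standards. We should state the calibrator matrix, since agreement with buffer standards would also show little matrix effect, and report within-day and between-day precision from the replicates. Our lowest demonstrated level is 2 nM in the well, equivalent to 4 nM before a twofold dilution. A lower quantification limit or performance in patient urine would need its own validation.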